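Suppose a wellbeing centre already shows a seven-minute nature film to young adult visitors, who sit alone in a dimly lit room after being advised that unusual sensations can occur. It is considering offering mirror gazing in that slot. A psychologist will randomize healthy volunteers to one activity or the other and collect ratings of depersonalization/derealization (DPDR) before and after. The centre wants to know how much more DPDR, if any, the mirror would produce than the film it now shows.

Start by writing down the quantity wanted, because that determines the comparison group. Here it is the DPDR change with the mirror minus the DPDR change with the centre's film.

Each person's final rating is their starting rating plus whatever changes during the session. Let S be the average change due to things both groups share, such as the room and the questionnaires. Let M be the further change with the mirror, and F the further change with the film. The expected changes are S + M and S + F, so their difference is M − F.

Trouble arises when an investigator wants M and assumes that F is zero. Nature footage viewed alone in dim light does raise DPDR in people of average or high trait dissociation, so the subtraction understates M. That investigator should use a factual article, which produces no detectable rise.

The centre, however, is choosing between the mirror and this very film. M − F is exactly what switching would do. Whatever the film contributes belongs in the answer, and replacing it with an article would estimate the effect of a choice nobody is facing.

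The ordinary two-group procedure therefore follows.

1. Allocate volunteers at random, and give both groups the same room, lighting, advice and seven minutes.
2. Use the film the centre actually shows.
3. Give the same DPDR scale immediately before and after, and subtract each person's first score from their second.
4. Subtract the film group's mean change from the mirror group's mean change.
5. Calculate the standard error as √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation of changes and n is its size. Multiply by the appropriate t value to get the margin of a 95% confidence interval.

Keep the film as the comparison, and give the centre that difference and its interval as the expected effect of switching.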